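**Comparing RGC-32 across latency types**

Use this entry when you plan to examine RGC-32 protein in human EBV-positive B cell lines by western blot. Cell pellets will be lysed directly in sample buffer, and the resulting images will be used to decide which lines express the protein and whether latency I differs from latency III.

A quick blot with ordinary SDS buffer can wrongly suggest that latency I cells have no RGC-32 at all.

1. Include 300 mM NaCl in your 4% SDS sample buffer from the outset, because it reveals faint latency I bands and deepens latency III bands.
2. Prepare every line this way and load equal cell equivalents, so that preparation does not skew the comparison.
3. Test newly seen bands by knockdown, since antibodies can cross-react.
4. Record a faint band that responds to knockdown as low expression.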